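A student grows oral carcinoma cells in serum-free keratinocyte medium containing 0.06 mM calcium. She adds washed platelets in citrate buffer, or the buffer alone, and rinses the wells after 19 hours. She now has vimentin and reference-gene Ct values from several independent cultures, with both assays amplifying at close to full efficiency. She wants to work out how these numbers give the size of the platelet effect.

The measured RNA reflects both the stimulus delivered and the cells' response. At millimolar calcium, as in DMEM, platelets probably activate before arrival, and roughly equimolar EGTA can strengthen induction. Her medium has only one-thirtieth as much calcium, so that excess is absent. Adding 2 mM EGTA would strip the remainder and endanger induction and attachment. The ordinary calculation applies.

Each PCR cycle doubles the product, so a starting amount N reaches threshold T when N × 2^Ct = T. Thus N is proportional to 2^(−Ct).

Dividing vimentin by the reference gene cancels differences in RNA input. Normalized expression is therefore proportional to 2^(−ΔCt), where ΔCt = Ct(vimentin) − Ct(reference).

Dividing treated by control expression cancels the remaining constant:

Fold induction = 2^(−ΔΔCt), where ΔΔCt = ΔCt(platelets) − ΔCt(buffer).

She should calculate ΔΔCt for each independent culture, find the mean and confidence limits, and convert them to fold changes. She can report these as the platelet effect in this medium, together with baseline expression.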